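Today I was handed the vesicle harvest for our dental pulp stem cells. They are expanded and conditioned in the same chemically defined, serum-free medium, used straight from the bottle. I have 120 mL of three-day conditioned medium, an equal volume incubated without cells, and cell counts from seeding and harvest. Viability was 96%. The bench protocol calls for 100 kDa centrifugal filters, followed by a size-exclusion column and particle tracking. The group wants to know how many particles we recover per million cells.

The 100 kDa filters make me pause, so I should work out whether they can affect the cells. They cause trouble when serum is passed through them to remove bovine vesicles and the filtrate is then fed to a culture. Most protein and much growth factor activity stay behind, and stem cells can slow down while still looking viable. In that setting I would deplete the serum by polyethylene glycol precipitation.

These cells received complete serum-free medium directly from the bottle. There is no serum to deplete, and the membrane only meets the medium after culture has ended. It cannot have deprived them of anything. I will follow the bench protocol.

1. I will clear the conditioned medium at 300 × g for 10 minutes and then at 2,000 × g for 20 minutes, keeping it cold and saving the supernatant each time.
2. I will rinse the filters with particle-free buffer and concentrate the sample to the column's loading volume at the manufacturer's recommended speed. The vesicles are in the retentate, so I must not let it run dry.
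3. I will load the column, pool the early vesicle fractions, and record the pooled volume.
4. I will put the cell-free medium through exactly the same steps, because defined supplements and plasticware can also contribute particles.
5. I will measure both pools with identical tracker settings and multiply each reading by its dilution factor and pool volume.
6. I will subtract the blank total from the conditioned total, then divide by the millions of cells counted at harvest. I will also give the ratio of the two totals as an indication of purity.

My report will call the result recovered particles per million cells, since some material is lost during processing and the tracker counts aggregates as well as vesicles. I can start this afternoon.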